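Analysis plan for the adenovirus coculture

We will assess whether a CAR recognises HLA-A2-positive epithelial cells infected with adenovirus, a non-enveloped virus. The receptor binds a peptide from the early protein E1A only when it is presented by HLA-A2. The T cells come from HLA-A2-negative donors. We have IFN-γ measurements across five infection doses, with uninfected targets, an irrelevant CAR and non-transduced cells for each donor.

Free virions increase with infection dose, and they can drive cytokine release when their surface carries the CAR's antigen. Here the antigen is a peptide–HLA complex, which adenovirus particles lack and these T cells cannot present. Virion-only wells are therefore unnecessary.

We will plot IFN-γ against dose for each donor and compare the specific CAR with both T cell controls, treating donors as the replicates. A dose-dependent rise above uninfected targets, confined to the specific CAR, will be read as recognition of infected cells.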